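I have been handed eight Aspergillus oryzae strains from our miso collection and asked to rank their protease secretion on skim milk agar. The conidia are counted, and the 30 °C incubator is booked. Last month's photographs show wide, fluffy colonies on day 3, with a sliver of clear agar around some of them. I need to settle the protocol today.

The natural first move is to read plates straight from the incubator, perhaps a day sooner. But these colonies can overrun their own clearing, and younger ones may have released too little enzyme. I need digestion to continue after spreading stops, and refrigeration allows that.

I will spot about 1,000 conidia on replicate plates of equal depth, all from one nitrate-free batch. After three days at 30 °C, I will mark and photograph the edges, then **hold the plates at 4 °C for seven days**, bagged against drying. Secreted protease can then slowly clear agar beyond the stalled mycelium. On day 10, I will record colony diameter C, clearing diameter H, and halo width, (H − C)/2.

Evidence for these timings is thin, so a pilot comes first. Edges must stay put, a known producer must clear beyond its margin, and blank agar must stay opaque. If plates get crowded, I will shorten growth for all strains. Any difference we intend to act on gets a supernatant assay at miso pH and temperature.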